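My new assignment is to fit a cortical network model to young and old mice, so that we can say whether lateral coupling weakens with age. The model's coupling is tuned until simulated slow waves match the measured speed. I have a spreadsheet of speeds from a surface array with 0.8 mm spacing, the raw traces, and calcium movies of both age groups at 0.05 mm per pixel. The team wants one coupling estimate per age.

Whatever is wrong with those speeds will end up in my coupling estimates, so I need to examine them before fitting anything.

Suppose aging makes wavefronts more ragged. Between distant contacts, the local arrival-time gradients would point in many directions and partly cancel. Speed is the inverse of gradient magnitude, so old cortex would look too fast, possibly faster than young cortex even if it is locally slower. My model could then get the age effect backward. Using one array for both ages doesn't help. Nor does selecting waves that look planar on it, since the same averaging conceals raggedness.

The movies let me test this.

1. I'll select quasi-stationary segments, with anesthetic doses as close to the array sessions as possible.
2. I'll filter each pixel at 0.1–5 Hz, mark upward Hilbert-phase crossings of −π/2, and cluster them in space and time. For the array, I'll get transitions by thresholding log multi-unit activity according to its amplitude distribution.
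3. From arrival times T, I'll compute v = 1/√((∂T/∂x)² + (∂T/∂y)²). From the phase's optical-flow vectors u at those transitions, I'll compute planarity, P = ‖Σu‖/Σ‖u‖.
4. I'll reduce the movies to 0.1, 0.2, 0.4 and 0.8 mm, restarting detection each time.
5. For each age, I'll graph speed, planarity, wave count and interwave interval against spacing, adding the array values at 0.8 mm.
6. I'll redo it with local minima, in case the detector favors one age.

If the age ranking holds toward fine spacing, I can fit the model, sampling its output the way the data were sampled. If the curves cross, I'll tell the team that the ranking is scale-dependent and the spreadsheet cannot establish which age has stronger coupling. I don't yet know whether age alters wave shape, and slow, indirect calcium signals won't give me a true speed to substitute.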